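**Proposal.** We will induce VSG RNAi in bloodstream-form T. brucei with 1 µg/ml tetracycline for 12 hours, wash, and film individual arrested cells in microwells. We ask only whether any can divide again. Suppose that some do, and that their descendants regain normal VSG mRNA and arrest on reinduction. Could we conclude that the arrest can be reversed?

**Review.** A large dose followed by withdrawal invites the objection that some of the agent stays behind and goes on acting. In reversibility experiments, this could prolong knockdown and hide recovery. It is why someone measuring how many trypanosomes recover, or how soon, should titrate doxycycline to the lowest fully arresting dose, starting near 300 pg/ml.

To mislead, however, that leftover inducer needs a conclusion resting on absent or slow regrowth. This one rests on cells seen to stop and then divide. Tetracycline may well linger and reduce their number, but it cannot account for the ones that restart, and the reinduction addresses escape from RNAi.

The conclusion would stand. Keep the routine 1 µg/ml pulse and the ordinary wash, and report that at least some arrested cells can recover.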